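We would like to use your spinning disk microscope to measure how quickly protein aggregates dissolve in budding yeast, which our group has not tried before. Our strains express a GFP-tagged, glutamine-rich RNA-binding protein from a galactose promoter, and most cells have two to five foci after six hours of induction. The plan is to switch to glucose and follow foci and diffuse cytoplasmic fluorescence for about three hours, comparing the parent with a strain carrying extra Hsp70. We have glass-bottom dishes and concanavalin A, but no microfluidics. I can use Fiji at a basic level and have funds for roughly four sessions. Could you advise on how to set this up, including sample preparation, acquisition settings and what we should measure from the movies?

Your plan should work without microfluidics. I'd use one session as a pilot and three for independent replicates, imaging both strains together in a divided dish.

1. Grow in raffinose synthetic medium, then induce for six hours, keeping cells in log phase.
2. Coat the glass with 1 to 2 mg/mL concanavalin A, rinse, and settle cells for ten minutes. Wash into 2 mL of medium with 2 percent glucose, noting the time.
3. Image at 30°C with a 60x or 100x oil objective and focus lock. Start with low 488 nm power, 100 ms exposures and 0.5 µm steps through the whole cell, every five to ten minutes in five fields per strain. Avoid saturating foci.
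4. In Fiji, subtract background from sum projections and measure total cell fluorescence, diffuse intensity and integrated focus intensity using a fixed threshold rule. Aim for 50 cells per strain per session.

Compare the half-time for loss of focus intensity, or the fraction remaining at three hours. Count mother and buds together, since division dilutes signal and foci can merge or be inherited. Real dissolution moves signal into the diffuse pool while the total holds.

In the pilot, check bleaching against a field imaged only at the start and end. Also try 100 µg/mL cycloheximide, which removes residual synthesis and growth but can itself affect RNA granules. Compare starting brightness too, as Hsp70 may alter the initial load.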